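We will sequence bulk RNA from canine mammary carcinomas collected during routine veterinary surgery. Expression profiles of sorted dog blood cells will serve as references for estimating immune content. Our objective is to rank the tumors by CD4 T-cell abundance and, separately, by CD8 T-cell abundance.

Both rankings will wait on a check of how the estimates relate. In human thyroid carcinoma and uterine carcinosarcoma, fitting TCGA RNA-seq to microarray references gives anticorrelated subsets despite routine trimming. Genes that are extreme only in tumors probably move signal between the similar references. That gives us reason to check our dogs.

We will batch-correct tumors and references together, retain one of any cell types correlated at 0.9 or above, and exclude every signature gene in any reference's top 1% by expression. After a nonnegative least squares fit, we will calculate Pearson's r between CD4 and CD8 across tumors.

A value above -0.3 will leave that fit in place. Otherwise, we will list each tumor's most expressed remaining signature gene, delete the whole list from all tumors and references, and refit, repeating until r exceeds -0.3. We will confirm that subset markers survive.

This pruning has not been shown to improve accuracy, and a correlation selected by stopping cannot validate it. We will report the deletions and both correlations, and accept pruned canine rankings only after they agree with staining for each subset.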